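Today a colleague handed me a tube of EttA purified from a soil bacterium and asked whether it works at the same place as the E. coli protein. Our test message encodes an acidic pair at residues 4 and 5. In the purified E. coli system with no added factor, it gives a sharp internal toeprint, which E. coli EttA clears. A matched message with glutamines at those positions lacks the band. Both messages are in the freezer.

Most people would add the new protein and see whether the band goes away. Having thought it over, so will I.

That design fails when an acidic peptide leaves nothing to see in the buffer lane, probably because the ribosomes have dropped off. I would then want the ATPase-deficient EttA-EQ2 to catch them at the site. Our message gives a sharp, motif-dependent band with no factor at all, so I already have a stable complex to watch. Making a trapping mutant would be needless work.

I will translate each message with storage buffer, E. coli EttA or the soil protein, starting both proteins at 5 µM and keeping the salts matched. The E. coli protein shows that rescue is working on the day. For each message I also want a thiostrepton reaction to mark the start codon and a reaction without ribosomes to reveal stops that come from the RNA.

After primer extension, I will run everything next to sequencing ladders and put the P site about 15–16 nucleotides upstream of the internal stop. I will count that stop as specific only if the glutamine message again lacks it under the corresponding treatment.

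If the soil protein clears the same band, I will read that as rescue of the same stall, after checking that it still allows reporter synthesis. A preparation that simply shut down translation would remove the band too. If the band stays, I will try a concentration series and check ATPase activity. Even then, a negative result would apply only to this message on E. coli ribosomes.

Should my colleague also want to know which acidic residue matters, I will mutate them one at a time in a reporter, because the mapped codon could be a neighbour of the responsible one.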